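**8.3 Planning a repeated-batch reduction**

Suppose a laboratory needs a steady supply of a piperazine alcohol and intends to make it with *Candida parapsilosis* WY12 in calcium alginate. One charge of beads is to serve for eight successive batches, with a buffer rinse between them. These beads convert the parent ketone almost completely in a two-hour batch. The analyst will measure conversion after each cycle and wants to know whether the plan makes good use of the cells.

Begin by asking how much ketone the ordinary beads leave behind. Calcium alginate is the weaker choice for a single run on one of the piperazine ketones that this strain reduces sluggishly. For those substrates, beads freshly gelled in zinc chloride add around 10–30 percentage points of conversion over a day.

Here the ketone is nearly gone in two hours. Although it belongs to the piperazine family, it is an easy substrate, and there is hardly any conversion left for a different gel to recover.

What governs the output of eight batches is how long the catalyst lasts, and calcium is better in that respect. Zinc has an edge for the first three or so short cycles, then falls away. By about the sixth, expect zinc beads to have roughly a tenth of their starting activity, while calcium beads keep something like two fifths.

The laboratory should therefore follow its plan. Gel the cells in calcium chloride, rinse between batches, and use the conversion measured after each cycle to decide when to replace the beads.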